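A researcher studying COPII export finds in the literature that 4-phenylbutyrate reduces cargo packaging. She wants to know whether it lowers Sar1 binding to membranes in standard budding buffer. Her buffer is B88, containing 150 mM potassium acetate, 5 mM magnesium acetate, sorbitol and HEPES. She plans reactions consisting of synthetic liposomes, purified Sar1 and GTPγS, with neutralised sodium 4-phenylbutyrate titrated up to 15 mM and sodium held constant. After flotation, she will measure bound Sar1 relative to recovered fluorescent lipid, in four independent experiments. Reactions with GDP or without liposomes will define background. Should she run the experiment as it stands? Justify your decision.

I start with whether Sar1 will load nucleotide. There is no Sec12, and millimolar magnesium slows GDP release, so loading may be incomplete. However, Sar1 can exchange spontaneously in the presence of suitable liposomes during a warm incubation, and the GDP reactions will show how much binding depends on activation. GTPγS prevents hydrolysis from appreciably draining the bound pool.

Could phenylbutyrate change loading simply by taking up magnesium? It is a monocarboxylate and a weak ligand, and 15 mM adds little to a buffer already holding about 160 mM acetate. Neutralisation and constant sodium deal with the obvious pH and salt effects.

Next I think about what Sar1 does to the liposomes. Its amphipathic helix inserts into the bilayer and, at high coverage, can tubulate or fragment it, which might change flotation as the reaction proceeds. Dividing bound protein by recovered fluorescent lipid corrects for most of that variation, and a large selective loss would show up in the lipid recovery itself. Protein that aggregates and contaminates the top fraction is covered by the reactions without liposomes.

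The drug may also partition into the membrane and change its charge or packing. If that displaces Sar1, it is a real reduction in binding, which is what she is asking about. I wouldn't expect such a short, mostly ionised amphiphile to dissolve liposomes at 15 mM, and dissolution would again appear as lost lipid. Dilution of the drug during flotation should matter little, because free Sar1 is being separated from the membranes at the same time.

None of these concerns seems likely to defeat the measurement, so I am reasonably confident that she should run it as it stands. It should tell her whether phenylbutyrate lowers Sar1 binding to these membranes in B88.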